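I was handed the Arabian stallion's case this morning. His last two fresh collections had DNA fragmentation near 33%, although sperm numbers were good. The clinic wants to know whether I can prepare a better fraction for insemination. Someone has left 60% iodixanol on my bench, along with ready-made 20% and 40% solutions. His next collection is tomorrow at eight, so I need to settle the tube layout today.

Those two solutions alone won't do it, since his dead and fragmented sperm would land on the 40% beside the intact ones. I need 30% (1.163 g/ml) between them, so good cells float while damaged cells sink. I'll combine extended semen 1:1 with stock, then stack 2 ml each of 40%, that mixture and 20%. After 20 minutes at 1,000 × g, I'll take only the 20%/30% band. I may keep just a fifth of his sperm, and the method is lightly tested, so I'll count them and remeasure fragmentation.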